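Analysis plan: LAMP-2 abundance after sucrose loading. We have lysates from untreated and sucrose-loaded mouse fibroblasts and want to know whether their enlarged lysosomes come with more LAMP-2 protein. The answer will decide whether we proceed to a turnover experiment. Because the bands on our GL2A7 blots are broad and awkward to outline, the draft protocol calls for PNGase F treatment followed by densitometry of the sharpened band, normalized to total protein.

Quantify the digests with an antibody validated on deglycosylated LAMP-2, and reserve GL2A7 measurements for undigested lysate. This clone is expected to lose its signal after PNGase F, leaving no sharpened band to measure. A ratio of two blank lanes would reflect background and could wrongly cancel the turnover experiment.

The loss is thinly documented and not all labs agree, so we will begin with a pilot. One lysate will be split, denatured and incubated identically with and without enzyme. Both portions will be probed with GL2A7, a LAMP-2 cytoplasmic tail antibody, and C54H11 for LAMP-1. A normal mock and a strong, shifted LAMP-1 band would point to lost recognition in a blank GL2A7 lane. A tail antibody band near 40-50 kDa would confirm it.

We will then measure that band within the linear range, divide by total lane protein, and calculate the ratio of loaded to untreated cells. The result will apply to the isoform the antibody recognizes. If no antibody passes, we will integrate the entire undigested GL2A7 smear instead.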